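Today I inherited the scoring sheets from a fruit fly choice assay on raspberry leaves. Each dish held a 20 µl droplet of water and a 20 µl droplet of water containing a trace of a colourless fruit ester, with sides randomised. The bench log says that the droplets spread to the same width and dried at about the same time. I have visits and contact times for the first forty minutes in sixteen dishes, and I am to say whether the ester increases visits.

Is water a fair baseline? It can be too low when the bait is a gel or paste, because flies investigate a lasting, moist lump even without food in it. That would call for bait against plain agar, plus agar against water. But these droplets match in appearance, size and lifetime, so only the ester distinguishes them. Water is the right blank. I will run the ordinary paired test on visits, with dishes as replicates, report the ester-to-water ratio with its confidence interval, and examine contact time separately.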